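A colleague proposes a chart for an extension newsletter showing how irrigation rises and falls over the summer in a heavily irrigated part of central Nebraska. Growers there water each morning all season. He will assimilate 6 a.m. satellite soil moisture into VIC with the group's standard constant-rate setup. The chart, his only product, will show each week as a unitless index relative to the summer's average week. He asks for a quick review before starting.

Go ahead with the constant rate. It causes trouble when someone needs the amount of water applied. In VIC simulations of this landscape, pulsed watering leaves the soil wetter at 6 a.m. than equal continuous watering, so seasonal totals come out about half too high for a daily morning schedule and about a third too high for a twice-weekly one. That result varies among labs, and anyone publishing depths should check it by running equal water on each schedule in their own model, then use the real hours if the difference matters.

This chart, however, shows only how each week compares with the others. In this very setting, constant-rate estimates keep an excellent weekly correlation with true irrigation even while their total is inflated. That relative pattern is all the newsletter's readers will see, so gathering watering hours from growers would add work that the chart doesn't need.

He should run the standard assimilation, total the estimates by week, divide each by the summer's weekly mean, and plot the index.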